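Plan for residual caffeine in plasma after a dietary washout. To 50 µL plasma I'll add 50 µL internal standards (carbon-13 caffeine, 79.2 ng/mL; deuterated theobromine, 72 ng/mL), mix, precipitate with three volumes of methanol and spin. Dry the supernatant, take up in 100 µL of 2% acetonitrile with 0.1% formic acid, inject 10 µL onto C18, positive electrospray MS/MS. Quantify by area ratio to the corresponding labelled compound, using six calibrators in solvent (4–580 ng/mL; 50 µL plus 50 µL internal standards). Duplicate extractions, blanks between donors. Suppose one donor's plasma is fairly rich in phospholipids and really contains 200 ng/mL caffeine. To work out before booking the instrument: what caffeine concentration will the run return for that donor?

I'll check the amounts first, since the samples are extracted and the calibrators aren't. The 50 µL of plasma holds 10 ng of caffeine and receives 3.96 ng of labelled caffeine, a ratio of about 2.53. A 200 ng/mL calibrator contains exactly the same amounts, and both end up in 100 µL. No dilution factor is needed, and the sample lies well within the curve.

The phospholipids are my main question, because methanol leaves many of them in the supernatant and solvent calibrators won't share their ion suppression. However, caffeine elutes well before them on C18, and many will redissolve poorly in 2% acetonitrile. Any that emerge from earlier injections will suppress caffeine and its co-eluting carbon-13 standard equally. To spoil the result, suppression would have to push the peaks close to noise, which is unlikely with up to 1 ng of caffeine on the column.

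I also consider losses to the protein pellet or during drying. The standard is mixed in beforehand, and caffeine's weak, reversible protein binding lets the two equilibrate quickly. Both are then lost in the same proportion, leaving the ratio intact.

I expect the run to return about 200 ng/mL for that donor, within ordinary assay error of roughly 10%. The raw peak areas may be smaller than in the matching calibrator, but the calculated concentration should hold.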